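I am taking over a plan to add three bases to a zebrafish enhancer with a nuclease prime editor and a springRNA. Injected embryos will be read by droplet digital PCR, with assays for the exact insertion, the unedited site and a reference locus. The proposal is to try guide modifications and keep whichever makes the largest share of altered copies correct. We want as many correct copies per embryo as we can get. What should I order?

Most people would start with an abasic spacer, to keep scaffold bases out of the insert. It does reduce them, yet exact insertions show no detectable increase. Our proposed score could still reward it, because a smaller pool of faulty edits makes the correct share larger. Counting droplets instead of reads leaves that arithmetic intact.

What raises exact short insertions in zebrafish embryos is a short homology arm, by severalfold over a springRNA. So I need a pegRNA with 13–14 nt of homology and a 10–13 nt primer-binding site, injected with editor mRNA.

I also need to change the score to exact copies divided by total copies, taking the total from the reference assay. I will check by sequencing that the insertion probe rejects products with extra scaffold bases, or I would be counting failures as successes. About ten embryos per guide, assayed individually, will make up the comparison.

I am ordering the pegRNA and a matched springRNA, and ranking them on exact copies out of all copies.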